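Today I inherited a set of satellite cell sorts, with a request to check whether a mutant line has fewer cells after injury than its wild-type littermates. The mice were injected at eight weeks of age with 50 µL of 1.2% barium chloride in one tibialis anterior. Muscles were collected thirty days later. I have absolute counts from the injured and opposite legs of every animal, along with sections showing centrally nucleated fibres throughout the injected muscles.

Rejecting these counts because of the 50 µL injection would waste a sound experiment. That volume distorts measurements in the first two days, when it depletes satellite cells and delays division, and for those I would choose 10 µL. These muscles were taken on day thirty, well after the difference between volumes fades, and thorough fibre damage suits the question. I will proceed normally, dividing each mouse's injured count by its opposite-leg count and comparing both ratios and absolute numbers between genotypes, with the animal as the replicate.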